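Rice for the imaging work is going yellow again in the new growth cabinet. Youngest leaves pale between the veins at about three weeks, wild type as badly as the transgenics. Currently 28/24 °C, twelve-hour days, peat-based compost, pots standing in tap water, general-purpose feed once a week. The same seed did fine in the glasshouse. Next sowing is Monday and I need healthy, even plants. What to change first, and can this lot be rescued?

This looks like iron deficiency, which shows first between the veins of the youngest leaves. Rice is prone to it in aerated compost, and hard tap water makes it worse by raising the pH. Change the water and iron supply first, as your temperatures and day length are fine.

For Monday, stand the pots in rainwater or deionised water, and aim for a compost pH of 5.5 to 6. Mix in about half loam-based compost if you can. Once seedlings are established, keep the water near the compost surface and give a complete ericaceous feed weekly, since its ammonium helps keep the roots acidic. Include chelated iron at about 50 to 100 micromolar from the first week. Fe-EDDHA is best because it works even at high pH. Replace tray water weekly, sow a third extra and select matched seedlings.

This lot should recover. Empty the trays, flush the pots and drench with the same iron solution today. New leaves should emerge green within seven to ten days, although badly bleached ones may stay pale, so image only later growth.

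For a quick check, paint a few pale leaves with 0.1% ferrous sulfate plus a drop of wetter. Greening within several days confirms iron. If nothing changes, try a trace element feed containing manganese and zinc, look for rotten roots, and raise a backup batch in the glasshouse.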